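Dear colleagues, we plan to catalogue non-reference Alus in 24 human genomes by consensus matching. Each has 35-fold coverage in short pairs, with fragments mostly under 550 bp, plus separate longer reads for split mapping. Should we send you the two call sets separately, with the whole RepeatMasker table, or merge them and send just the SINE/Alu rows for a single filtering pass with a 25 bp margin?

Coverage is most people's concern, but 35-fold is ample for discovery.

Our attention goes to what the simpler option throws away: how each call was made, and every annotation outside one category. A search by resemblance picks up relatives of its target however they are catalogued. And measurements with different reaches scatter their errors over different distances, so a common margin is either too tight for one or wasteful for the other.

Here the relative is 7SL RNA, the ancestor of Alu. Its genes and pseudogenes attract false calls, but are classed as srpRNA and would be missing from your rows. The far-reaching evidence is the read pairs. Ordinary fragments at the extremes of the size distribution, with one end in a reference Alu, can imply insertions hundreds of bases away. Both errors would enter your catalogue as new variants.

Please take the first option. We will select the 7SLRNA annotations, extend them 200 bp each way, and remove every Alu candidate there, whatever supports it. For calls resting only on pairs, we will also mask one fragment length around all reference Alus, starting at 550 bp and adjusting to an upper percentile of each library, and require two supporting fragments on each side. Calls with uniquely anchored long split reads will be exempt from that wide mask, because they don't depend on fragment length and you would lose real insertions.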